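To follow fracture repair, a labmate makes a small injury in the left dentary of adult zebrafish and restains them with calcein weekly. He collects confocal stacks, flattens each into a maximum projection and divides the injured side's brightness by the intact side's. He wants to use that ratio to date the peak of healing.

Those projections merge bone with breeding tubercles, whose dead keratin caps also take up calcein. One side can shed its caps overnight and remain unstainable for 7–14 days, so shedding on the intact side could create a false healing peak.

He should reopen the stacks in orthogonal view, identify the hollow cones above the bone and remove the epidermis before projecting. The boundary must be set by depth in each stack, since brightness cannot distinguish the tissues. He can then recalculate the ratio. This correction rests on anatomy, so he should verify it in sections.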